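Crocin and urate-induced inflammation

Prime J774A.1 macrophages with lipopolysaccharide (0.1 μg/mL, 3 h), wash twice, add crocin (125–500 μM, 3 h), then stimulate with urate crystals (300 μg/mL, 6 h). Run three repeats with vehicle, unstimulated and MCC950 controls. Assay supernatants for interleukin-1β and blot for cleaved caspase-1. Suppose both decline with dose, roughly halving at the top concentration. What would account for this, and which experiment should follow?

My first question is whether the crocin wells simply contain fewer living cells than the vehicle wells, since that could lower both readouts. It would take something like half the cells being lost or disabled. Crocin is a water-soluble glycoside that is generally well tolerated, so I think that is unlikely within nine hours, although I would confirm it with cell counts.

Crocin also absorbs near 450 nm, but a sandwich ELISA washes it away before reading, and colour cannot explain a weaker caspase-1 band. I also wonder about reduced priming. Adding crocin after the lipopolysaccharide limits that effect, and less pro-interleukin-1β alone would not reduce caspase-1 cleavage, though less NLRP3 could.

I therefore read this as real, partial suppression of urate-induced NLRP3 inflammasome activation, at or upstream of caspase-1, without yet knowing the target. Next I would compare urate with nigericin under the same crocin schedule, scoring ASC specks and interleukin-1β and blotting lysates for NLRP3 and the precursors. Fewer specks with both triggers and unchanged protein levels would place the effect at a shared step in activation or assembly. Inhibition of urate alone would point to crystal coating, uptake or lysosomal damage.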